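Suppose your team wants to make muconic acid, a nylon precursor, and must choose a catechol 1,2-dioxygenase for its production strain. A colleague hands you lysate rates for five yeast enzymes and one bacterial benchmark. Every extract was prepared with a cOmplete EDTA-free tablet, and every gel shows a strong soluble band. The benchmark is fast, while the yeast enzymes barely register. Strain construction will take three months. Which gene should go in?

Measure the yeast enzymes again in fresh lysate made without that tablet before you choose. This protease inhibitor mixture can leave a yeast catechol dioxygenase with only a few percent of its activity. Your production strain will never encounter it, so this ranking could cost you your best gene. Nor does the benchmark vouch for the buffer, because enzymes from different species may differ in sensitivity.

Divide each new pellet in two and break the cells cold, giving only one half the inhibitor. Leave out EDTA and assay straight away, without freezing. Use 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at room temperature, and subtract the empty-vector slope at 260 nm.

Now, this hazard is known from a single enzyme, so confirm it in yours. Put the mixture back into some clean extract, at the same strength and for as long as before. If activity emerges without it and drops when it returns, you have shown interference. Rank the genes on their inhibitor-free rates, allowing for how much enzyme each extract contains.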